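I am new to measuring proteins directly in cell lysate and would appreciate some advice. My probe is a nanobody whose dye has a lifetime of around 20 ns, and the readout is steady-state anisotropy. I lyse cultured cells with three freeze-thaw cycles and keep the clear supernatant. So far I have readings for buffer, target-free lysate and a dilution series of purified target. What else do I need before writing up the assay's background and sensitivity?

Even a perfectly clear freeze-thaw supernatant carries DNA and RNA, and they are the first thing to suspect when lysate lifts the anisotropy of a probe like yours. Slower tumbling of free probe imitates binding, so characterizing the assay now could make a removable background look permanent.

Make fresh lysate in PBS supplemented with 5 mM MgCl2, 0.01% Triton X-100 and protease inhibitors lacking EDTA. Incubate it with Benzonase for 90 minutes at 37 °C, then spin cold at 20,000 × g for 20 minutes. Ensure by immunoblot that the target withstands this.

Measure a same-dye irrelevant nanobody in buffer and in lysate incubated with and without enzyme, increasing digestion to a plateau. Report the decrease as nuclease-sensitive background, since the viscosity explanation remains unconfirmed. Turn to optics and nonspecific binding only for what is left.

Finally, repeat your dilution series below saturation in a fixed amount of digested knockout lysate, subtracting the irrelevant probe's signal. Quote sensitivity as 3.3σ/slope, with σ the standard deviation of digested target-free replicates.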